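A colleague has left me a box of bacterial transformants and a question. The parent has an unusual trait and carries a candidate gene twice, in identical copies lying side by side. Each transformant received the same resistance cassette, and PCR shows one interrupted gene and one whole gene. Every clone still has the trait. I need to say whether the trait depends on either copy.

I must first establish which copy each cassette entered. I will pair a primer past the insertion site with one outside the duplication for copy one, or across the junction for copy two, and confirm that the duplication persists. Recovery can be so lopsided that the responsible copy is never hit, which would look just like redundancy. If I have both mutants, I will compare them. Otherwise, I will test the missing copy's upstream region with a reporter and try targeting its unique flank. Only disrupting it can show that it is necessary.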